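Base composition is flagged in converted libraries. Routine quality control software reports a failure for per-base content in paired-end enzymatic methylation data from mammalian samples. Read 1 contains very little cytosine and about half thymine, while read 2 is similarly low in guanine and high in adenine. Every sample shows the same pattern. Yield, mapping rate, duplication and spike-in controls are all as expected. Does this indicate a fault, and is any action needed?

No, this is the expected pattern for a directional enzymatic methylation library, and the flag needs no corrective action. The software assumes that A and T, and G and C, occur in roughly equal proportions within each read, which conversion deliberately changes.

Unmethylated cytosines are deaminated and read as thymine. Mammalian DNA is roughly 21% cytosine and 29% thymine, and only a small share of those cytosines, mostly at CpGs, is methylated and protected. Read 1 therefore ends up with about 1% cytosine and close to 50% thymine. Read 2 comes from the complementary strand of the amplified fragment, so it shows the same change as low guanine and high adenine. Consistency across samples, together with normal mapping and spike-ins, supports a successful preparation. The GC content check may be flagged for the same reason.

Carry on with adapter and quality trimming, alignment with a conversion-aware tool such as Bismark or bwa-meth, deduplication and methylation calling. A line in the QC report saying that the failure is expected for converted libraries will save others from querying it.

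The more useful plot to inspect is M-bias, which shows methylation by read position. It should be roughly flat, but end repair can lower apparent methylation in the first few bases of read 2. If you see that, exclude the affected positions during methylation calling, using the same settings for all samples.

For future runs, tell the sequencing facility that the libraries are converted, so that it can add the PhiX or balanced library appropriate to its instrument.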